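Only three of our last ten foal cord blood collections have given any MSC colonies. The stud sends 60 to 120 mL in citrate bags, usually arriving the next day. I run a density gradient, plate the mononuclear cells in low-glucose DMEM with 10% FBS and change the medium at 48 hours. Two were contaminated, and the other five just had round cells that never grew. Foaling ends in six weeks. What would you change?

My best bet is that you're losing already scarce progenitors during transit and processing. With six weeks left, I'd change several things together:

- Shorten the delay. Aim to process within 12 to 15 hours, ship insulated without direct ice contact, and ask for the fullest bags possible, mixed well to prevent clots.
- Lose fewer cells. Harvest the buffy coat, dilute it before a room-temperature gradient and collect the interface generously.
- Give them longer to attach. Plate around a million cells per cm², change only half the medium at day three or four and replate what you remove. Keep flasks for four weeks.
- Enrich the medium. Use 20 to 30% FBS from a lot that supports equine MSCs, with 100 nM dexamethasone for the first week to limit adherent monocytes.
- Tighten collection hygiene. Have the stud disinfect the puncture site and use sterile gloves, and include penicillin, streptomycin and amphotericin B initially.

Compare transit time, volume and clotting between your three successes and five clean failures to see what to press the stud on.

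Also request 10 cm of cord from every foaling, chilled in saline with antibiotics. Collagenase-digested cord tissue yields MSCs much more reliably, so if your project can accept that source, it protects the season. If the goal is cartilage, keep cord blood as first choice. Cord tissue cells can make little cartilage yet stain just as strongly with Alcian blue in induced monolayers, with the dye inside the cells. Look for blue matrix between cells and confirm in 3D before substituting them.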